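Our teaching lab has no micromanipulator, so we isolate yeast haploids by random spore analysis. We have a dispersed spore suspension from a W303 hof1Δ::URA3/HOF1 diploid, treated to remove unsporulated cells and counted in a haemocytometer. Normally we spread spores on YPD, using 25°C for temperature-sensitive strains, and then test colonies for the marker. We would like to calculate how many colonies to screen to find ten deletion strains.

The number depends on which spores survive plating. Meiosis produces mutant and wild-type spores equally. If their chances of forming colonies are m and w, the expected ratio of mutant to wild-type colonies is r = m/w. Mutants then make up r/(1 + r) of the colonies, so finding ten takes, on average:

Colonies screened = 10 × (1 + r)/r.

It is tempting to assume that cooling to 25°C makes r equal one. However, m depends on the medium too. W303 hof1Δ spores die on YPD at 25°C, making r effectively zero, and extra screening cannot compensate. With no tetrad positions to reveal gaps, the plate will still look healthy. On synthetic glucose medium at 25°C most mutants survive, so the formula calls for a little over twenty colonies. Screen about forty for a margin.

1. For each litre of agar medium, combine 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements covering adenine, tryptophan, leucine, histidine and uracil. Retaining uracil lets you count wild types.
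2. Spread the spores thinly and directly, without a recovery period in rich broth.
3. Hold the plates at 25°C or just below until small colonies are visible, probably four to seven days.
4. Pick without regard to size, since favouring large colonies excludes mutants. Score on synthetic medium lacking uracil at 25°C, and confirm that candidates are haploid, because surviving diploids are also Ura+.
5. Calculate r. If it is well below one, spread the same suspension on both media at 25°C and a cooler temperature, and choose the best ratio.
6. Freeze several independent small isolates without delay, as exceptionally healthy ones may carry suppressors. Use synthetic medium at 25°C for all propagation and mating.

Why the medium matters is unknown. For another gene or background, measure r on both media before changing your routine.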